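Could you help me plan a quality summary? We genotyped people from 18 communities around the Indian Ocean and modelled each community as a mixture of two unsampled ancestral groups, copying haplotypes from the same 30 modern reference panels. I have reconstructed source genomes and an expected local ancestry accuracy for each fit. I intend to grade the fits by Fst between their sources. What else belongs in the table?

Add Rst, and rank on that instead. Your model recognises ancestry through the references, so sources can be far apart yet look alike to it, leaving their Fst nearly unrelated to accuracy.

For each panel, estimate its Fst to each source, square the difference, and divide by the mean of the two values. Averaging over panels gives Rst.

Where Rst and expected accuracy are both low, suspect the references. Rst is only a rough, lightly tested diagnostic without a cutoff, so probe the lowest fits for overconfidence using simulations whose donors exclude the true sources.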